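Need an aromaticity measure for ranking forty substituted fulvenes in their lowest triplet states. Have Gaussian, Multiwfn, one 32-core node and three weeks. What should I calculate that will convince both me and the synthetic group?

I would rank them by the multicenter index (MCI) of the five-membered ring and use NICS(1)zz as an independent check. MCI measures cyclic delocalization and is less disturbed by the magnetic effects of nearby substituents, while NICS is the number your synthetic colleagues will recognize. Forty compounds should fit comfortably into three weeks.

Optimize S0 and T1 at B3LYP/6-311+G(d,p), unrestricted for the triplet, with frequencies, running four jobs of eight cores. Try both planar and twisted starts about the exocyclic bond, since it weakens in T1. Check wavefunction stability, look for an S² value near 2, and plot the spin density. Nitro, carbonyl or extended aryl groups can take the triplet away from the ring, and those compounds should be flagged separately.

Calculate MCI in Multiwfn using natural atomic orbitals, because the ordinary version is unreliable with diffuse functions. For NICS, run GIAO calculations with probes 1 Å above and below the ring, average them, and reverse the sign of the shielding. Use the component perpendicular to the ring, which Multiwfn can extract for tilted molecules. Include parent fulvene and the triplet cyclopentadienyl cation as your Baird aromatic reference.

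Spend the first few days on five compounds spanning strong donors to strong acceptors, then script the rest. Exocyclic acceptors should generally increase triplet aromaticity, opposite to the ground-state trend. Repeat about eight with CAM-B3LYP to see whether the order survives, and report close values as ties. Where MCI and NICS disagree, use a NICS height scan or a current-density plot to see whether there is a real ring current. HOMA comes free with the geometries, but is best kept as supporting evidence.

For the synthetic group, show one plot of MCI against NICS and another against the calculated S0 to T1 gap. That links the ranking to something they can test, and lets you suggest a few compounds from each extreme to make.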